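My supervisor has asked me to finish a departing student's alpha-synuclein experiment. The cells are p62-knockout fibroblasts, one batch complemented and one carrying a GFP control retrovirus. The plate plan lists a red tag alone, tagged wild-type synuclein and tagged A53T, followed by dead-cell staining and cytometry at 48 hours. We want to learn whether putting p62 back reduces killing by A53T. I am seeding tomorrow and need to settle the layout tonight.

Cells with faulty protein disposal can die from expressing a supposedly harmless protein, even a fluorescent tag. If my knockout does, dividing A53T by either control will cancel much of the death that p62 prevents.

So I'm adding reagent-without-DNA wells for both batches, plus wild-type and untransduced knockout cells if there is room. The retrovirus could itself change tolerance. The evidence behind this is slim, which is a reason to measure it here.

Within each batch, I'll divide all three constructs' viable fractions by the reagent-only fraction, after inspecting those baselines. Only transfected wells can be gated on red, so I'll recheck with matching gates.

A tag score around one in every batch lets me normalise to the tag. Anything else means keeping the reagent baseline and showing the controls. Because A53T/reagent equals A53T/tag times tag/reagent, matching A53T/tag values won't persuade me that p62 is irrelevant until I've seen the second term.

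If complementation saves the controls, I'll suspect general protection. An A53T-specific claim needs A53T to be worse than wild-type synuclein.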